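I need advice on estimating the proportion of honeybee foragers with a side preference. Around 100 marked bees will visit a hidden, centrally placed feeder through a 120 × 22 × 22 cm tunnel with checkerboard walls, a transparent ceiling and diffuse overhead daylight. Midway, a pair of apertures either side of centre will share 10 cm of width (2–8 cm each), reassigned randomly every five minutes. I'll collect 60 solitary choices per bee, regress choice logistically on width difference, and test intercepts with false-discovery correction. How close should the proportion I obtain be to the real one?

For bees with a clear side preference, your proportion should be within roughly ten percentage points of the real one. That is the approximate 95% sampling margin for 100 bees. Sixty choices will usually detect a bias of about 75:25 or stronger, while mild leanings will often go undetected, so report it as the proportion with a detectable preference.

I did consider whether the tunnel itself could pull bees to one side and pass for handedness. That would require a persistent left–right cue, such as a brighter wall or an off-centre goal. Your light is diffuse and overhead, the walls share a pattern, and the feeder is central and hidden, so there is little to supply one. The deliberate asymmetry, aperture width, is randomised and included in the regression, leaving each intercept to estimate preference at equal 5 cm openings. Solitary flights exclude following, and false-discovery correction keeps chance positives few.

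Run it as planned, and give the left- and right-preferring fractions with binomial confidence intervals.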